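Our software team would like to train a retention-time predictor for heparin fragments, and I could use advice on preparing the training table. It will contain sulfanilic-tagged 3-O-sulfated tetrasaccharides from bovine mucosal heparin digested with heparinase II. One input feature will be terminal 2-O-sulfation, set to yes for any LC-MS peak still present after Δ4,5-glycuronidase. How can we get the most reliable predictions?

Change how you fill that column first. About one in four tetrasaccharide peaks that withstand glycuronidase in such a digest has no terminal 2-O-sulfate, so your model would learn from wrong structures. Treat 100 µL of digest, diluted fivefold in 5 mM sodium phosphate at pH 7.0, with 20 milliunits of Δ4,5 2-O-sulfatase for 24 hours at room temperature. Run it against an enzyme-free control. Enter yes only where LC-MS shows a peak turning into one 80 Da lower in mass, and train on that table.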